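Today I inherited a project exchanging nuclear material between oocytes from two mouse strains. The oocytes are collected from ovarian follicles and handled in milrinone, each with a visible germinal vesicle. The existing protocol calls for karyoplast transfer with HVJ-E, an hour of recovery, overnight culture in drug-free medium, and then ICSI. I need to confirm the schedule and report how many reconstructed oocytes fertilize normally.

Does it matter that fusion and recovery come before the sperm? It can when the eggs are at metaphase II. Those eggs are waiting for a calcium signal, and aspiration or fusion may supply one, sending them into anaphase during the rest. In that case I would consider injecting the intact recipient and exchanging spindles immediately afterward. Reports on that remedy are mixed, so anyone adopting it should compare both orders in their own hands.

My oocytes, though, have germinal vesicles. They are held in prophase I, with no metaphase II arrest for the transfer to release. They also need to mature before they can respond properly to sperm. The existing order is right, and I'll follow it.

1. I'll remove the cumulus cells and keep milrinone in the handling drops, confirming that every germinal vesicle is still intact.
2. I'll open the zona and treat the oocytes with cytochalasin B as our protocol specifies.
3. I'll remove each recipient's germinal vesicle, then collect the donor's with as little cytoplasm as I can, using a pipette sized for the nucleus.
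4. I'll expose the donor karyoplast briefly to HVJ-E and place it under the recipient's zona, in firm contact with the membrane.
5. I'll allow the hour of recovery and record which pairs have fused.
6. I'll wash out both drugs and mature the oocytes overnight.
7. I'll perform ordinary ICSI on those with a first polar body, keeping clear of the spindle, and inject unreconstructed oocytes matured alongside them as controls.
8. I'll count the zygotes that have two pronuclei and a second polar body, and divide by the number reconstructed.

I'll also report the maturation rate and fertilization per injected egg, so that failure to mature isn't mistaken for failure to fertilize. The schedule can go ahead as written.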